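Does a gene that cannot be knocked out have to be essential? In malaria parasites, disruption sometimes fails for technical reasons. Where most genes are dispensable, those failures can outnumber the true requirements, and repeating the attempt with the same faulty construct doesn't help. Any rare category can fill up with mistakes made on a common one.

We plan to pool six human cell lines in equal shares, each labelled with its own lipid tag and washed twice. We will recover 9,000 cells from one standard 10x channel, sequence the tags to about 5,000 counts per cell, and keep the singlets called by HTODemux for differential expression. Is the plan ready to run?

Here too, one unexpected result is enough to move a case into the rare category, so occasional errors will swell it.

| Knockout screen | Pooled cells |
|---|---|
| Many dispensable genes | Many singlets |
| A technical failure | A false second tag |
| Wrongly called essential | Wrongly discarded as a doublet |
| Failures expected from known dispensable genes | Doublets expected from loading |

The match is one of logic only. Repeating a knockout merely leaves its error in place, whereas deeper sequencing can make HTODemux and GMM-Demux worse, probably by making stray tags look convincing. At 5,000 counts, the plan risks wasting good cells and needs these changes.

- Start nearer 100 tag counts per cell, adding reads if the library proves sparse or noisy.
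- Above that depth, prefer CellBouncer's demux_tags or deMULTIplex2.
- Set a benchmark without tags. At 0.8% per 1,000 cells, total doublets are 7.2%. Five-sixths join different lines, so expect 6% to be called.
- Check the new caller for too few doublets and excess unassigned cells. hashSolo and relaxed hashedDrops can pass doublets as singlets, while default hashedDrops can leave good cells unassigned.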